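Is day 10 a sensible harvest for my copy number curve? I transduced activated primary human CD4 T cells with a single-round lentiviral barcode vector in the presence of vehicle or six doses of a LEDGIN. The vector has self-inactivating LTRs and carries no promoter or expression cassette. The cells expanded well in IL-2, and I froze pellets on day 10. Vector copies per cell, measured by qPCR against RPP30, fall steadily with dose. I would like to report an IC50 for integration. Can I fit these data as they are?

Yes, you can fit them. A late harvest becomes a problem when dividing primary T cells carry proviruses that express viral or reporter genes. Those cells appear to be outgrown, so vehicle cultures lose copies, while cultures in which a drug has silenced the proviruses keep theirs. That can flatten or invert the curve, and it calls for Alu-LTR qPCR around day 3, repeated around day 7.

Your vector, however, has no promoter or cassette, and its LTRs are inactivated. It is essentially silent at every dose, so the LEDGIN has no expression to suppress and cannot give its proviruses that survival advantage. Waiting simply does what you intended, which is to let unintegrated DNA decay and be diluted by division.

Calculate copies per cell as 2 × vector copies / RPP30 copies, and divide each value by the same donor's vehicle value. Fit a four-parameter logistic curve against log dose, and report the IC50 with its confidence interval and the harvest day. Check as usual that untransduced cells give negligible signal.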